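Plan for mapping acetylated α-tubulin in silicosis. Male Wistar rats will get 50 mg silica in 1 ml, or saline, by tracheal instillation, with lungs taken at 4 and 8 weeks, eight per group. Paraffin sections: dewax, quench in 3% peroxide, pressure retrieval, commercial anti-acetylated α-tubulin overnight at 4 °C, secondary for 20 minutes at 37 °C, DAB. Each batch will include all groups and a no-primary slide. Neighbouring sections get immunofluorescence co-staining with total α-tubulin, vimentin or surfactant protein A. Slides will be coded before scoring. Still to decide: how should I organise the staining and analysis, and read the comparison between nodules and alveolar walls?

Standard antibodies recognise acetylated lysine 40 of α-tubulin, a well-defined epitope abundant in airway cilia. Could the pattern be an antibody quirk? Cilia provide an internal positive control, and total α-tubulin shows whether pale areas still contain accessible tubulin, so this is unlikely to mislead.

Keep DAB timing and imaging settings fixed. Sample nodules, adjacent walls and saline walls systematically, excluding airways. Score cellular areas only, average per rat, and compare regions within animals and treatments at each time, with n = 8. Use vimentin and surfactant protein A to identify mesenchymal and type II cells. Weaker nodular staining with total tubulin preserved indicates reduced acetylation, while parallel changes indicate altered tubulin content.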